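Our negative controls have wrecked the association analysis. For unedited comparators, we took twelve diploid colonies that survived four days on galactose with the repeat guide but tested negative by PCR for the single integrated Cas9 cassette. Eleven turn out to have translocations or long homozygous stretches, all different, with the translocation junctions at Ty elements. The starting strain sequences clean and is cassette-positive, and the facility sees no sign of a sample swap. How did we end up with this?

Most likely those colonies were edited first and lost Cas9 afterwards. Cutting at Ty elements causes translocations and loss of heterozygosity (LOH), and a cassette on just one homolog can disappear through LOH, deletion or chromosome loss. Four days on galactose strongly favors cells that stop cutting that way, so your screen picked edited survivors. The distinct Ty junctions fit independent events during induction.

1. Check the cassette locus in your existing reads. Homozygous flanking SNPs at normal depth indicate copy-neutral LOH, while halved depth indicates deletion or chromosome loss. If Cas9 reads remain, suspect a lost primer site or failed PCR, and repeat with internal primers and a genomic control.
2. Reclassify all twelve as exposed, including the apparently clean one, and rerun the association on actual genotypes. The parent can serve as an interim reference.
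3. Make new controls by taking the Cas9 parent with no guide or a non-targeting guide through the same four days on galactose. Sequence about twelve independent colonies to establish background change. Uninduced repeat-guide cells are less reliable because expression can leak.

Watch for shared LOH around the integration site, since selection for cassette loss could produce a false association there.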